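Stripping a male sole is meant to supply motile sperm. Urine comes out too, and probably activates the sperm prematurely, so even minutes of waiting cost motility. Drawing the semen directly into storage solution limits the damage.

Similarly, a crystallographer may separate a protein's single and paired forms, only for each to drift back into a mixture in the refrigerator. The mechanisms differ, but in neither case does collecting a sample stop it changing.

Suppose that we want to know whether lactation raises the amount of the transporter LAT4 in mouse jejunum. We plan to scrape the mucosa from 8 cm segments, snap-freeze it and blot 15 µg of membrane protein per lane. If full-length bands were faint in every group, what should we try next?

Consider what is collected along with the target. Whatever can alter it may keep doing so during handling, depleting the original form. Scraping probably ruptures cells and mixes them with mucus and digestive proteases, much as stripping mixes sperm with urine. Intact LAT4 would be underestimated, and any rise during lactation could be lost.

Unlike the crystallographer's protein, cleaved LAT4 cannot regain its earlier form, so collection itself must change. Scraped mucosa can be too degraded to blot, whereas slower villus isolation yields usable protein. Working at 0–4°C, open the gut, wipe away mucus and wash pieces three times in 20 mL calcium- and magnesium-free PBS. Rotate for 30 minutes with 2 mM EDTA, release villi by inversion in fresh PBS, and pellet them before lysis. Include protease and phosphatase inhibitors, and check a pilot blot for full-length LAT4 and fragments before using more mothers.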